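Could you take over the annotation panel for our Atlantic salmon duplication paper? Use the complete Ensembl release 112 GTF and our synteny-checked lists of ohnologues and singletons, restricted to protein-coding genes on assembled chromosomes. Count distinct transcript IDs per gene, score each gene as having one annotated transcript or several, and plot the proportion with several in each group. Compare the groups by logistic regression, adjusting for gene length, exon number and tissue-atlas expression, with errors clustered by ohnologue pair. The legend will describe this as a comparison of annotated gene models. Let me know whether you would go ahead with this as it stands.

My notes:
The outcome is whether Ensembl lists one transcript or several for a gene, so I need to consider how the groups could separate without duplication having much to do with it. Evidence depth comes first. Salmon models lean heavily on RNA sequencing, and long, highly expressed genes with many exons get more chances to acquire a second transcript. Ohnologues could well differ from singletons in those respects, but all three are already in the regression. The binary score also stops a few enormously complex loci from dominating.

Then there is the salmonid duplication itself. Regions that rediploidised late remain very similar, so reads can support the wrong copy, and a collapsed or missing partner can make a duplicate pass as a singleton. Synteny checking and the restriction to assembled chromosomes should limit the misclassification. Some misplaced transcript evidence may remain, which would bother me if we were claiming that duplicates gain or lose splice forms in the fish. Our legend only claims a comparison of annotated models, and the GTF records those directly.

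Could the file itself flatten a difference? A canonical-only export would give every gene one transcript, but this is the complete GTF, from a single release for both groups. Counting distinct IDs avoids counting a transcript again for each exon row. Some transcripts will differ only in their untranslated ends, yet they are still separate annotated models and belong in the count.

Finally, partners share ancestry and structure, so treating them as independent could make a weak difference look convincing. Clustering by pair deals with that, with each singleton naturally standing as its own cluster, and there should be ample clusters for stable errors.

I am confident that the analysis supports the description it will carry, whichever way the proportions fall. I'll reply that I am going ahead as it stands, then count the transcripts, fit the specified model and draw the panel.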